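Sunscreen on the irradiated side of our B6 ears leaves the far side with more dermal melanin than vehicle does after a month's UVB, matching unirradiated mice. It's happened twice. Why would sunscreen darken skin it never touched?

It probably didn't darken anything. The sunscreen ears match unirradiated ones, so the group that changed is vehicle: UVB lowered its far-side reading, and sunscreen prevented that. There are three explanations worth checking, likeliest first.

1. The far side really lost pigment. In B6 ears, repeated UVB on one side can raise dermal melanin there and lower it on the far side, leaving the total near normal. Blocking the UVB would prevent both changes. Compare each side and their sum with unirradiated mice, since using the far side as a control exaggerates the gain. Opposite changes with a steady sum indicate an altered distribution, though whether pigment crosses the cartilage is unknown. If the sum falls, inflammation may be affecting dermal melanocytes. Count them with SOX10 or TRP1 and macrophages with F4/80, using a red chromogen. Fewer melanocytes would suggest cell loss, while normal numbers would suggest less pigment per cell.

2. The pigment was diluted. UVB swells and thickens the ear, potentially on both sides of the cartilage, so the same melanin gives a lower percentage area or amount per field. Remeasure your images as dermal melanin per millimeter of cartilage on each side, excluding follicles, and record dermal thickness. If the gap closes, you have your answer.

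3. The vehicle contributes, through irritation or photosensitization. If you lack those groups, add UVB alone and vehicle without UVB next time.

Do the remeasurement first, blinded and with one threshold, since it tests the first two and needs no new mice. If it's ambiguous, assay total melanin in equal-diameter punches, expressed per punch rather than per milligram. That is unaffected by swelling but pools both surfaces, so a normal total won't rule out a far-side loss.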